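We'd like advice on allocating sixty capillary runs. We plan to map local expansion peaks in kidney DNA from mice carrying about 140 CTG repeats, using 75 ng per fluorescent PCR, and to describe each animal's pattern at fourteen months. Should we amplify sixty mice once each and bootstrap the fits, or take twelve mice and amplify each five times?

A bootstrap reuses the output of one pass through your procedure. Anything peculiar to that pass is inherited by every resample, so the interval comes out too tight. Evolutionary biologists face this when dating a lineage from one distant fossil: reprocessing the sequences can move the age far outside its bootstrap interval, although the tree keeps its shape.

For you, the unrepeated processing is amplification. A bump peculiar to one tube could survive every resample, and you would publish it as a difference between mice. Adding animals wouldn't verify any individual's pattern.

Long CAG tracts give local peaks whose positions and heights differ between PCRs, even from about 10,000 genomes. The evidence is slim, and one possible explanation is that most templates never contribute. I suspect that your CTG tract behaves similarly, so choose twelve mice with five reactions each.

Check first with about eight PCRs on each of a few samples, reinjecting one product for comparison, even if that means buying extra runs. If the suspicion is right, separate reactions should disagree more than reinjections. In the main experiment, match peaks across each animal's area-normalized traces, and give their means, standard deviations and how many of the five contained them.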